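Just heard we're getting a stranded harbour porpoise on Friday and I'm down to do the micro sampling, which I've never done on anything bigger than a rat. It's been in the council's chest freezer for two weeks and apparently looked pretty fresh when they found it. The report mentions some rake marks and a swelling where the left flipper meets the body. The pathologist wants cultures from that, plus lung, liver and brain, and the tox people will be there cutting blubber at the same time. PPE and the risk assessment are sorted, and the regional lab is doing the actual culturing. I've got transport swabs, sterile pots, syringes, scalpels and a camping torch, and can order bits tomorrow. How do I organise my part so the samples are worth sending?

Agree with the pathologist and tox team that you sample each site as soon as it is exposed, before anyone handles it, and that the flipper swelling stays uncut until you've been there. Check on thawing today, too. A porpoise can need two or three days somewhere cool, and longer in a chiller.

Tomorrow, order sterile forceps and blades for every site plus spares, 16 to 18 gauge needles, 70% ethanol, a metal spatula and a cool box. Ask the lab about anaerobic transport medium, and warn them that Brucella ceti is possible, since it needs containment and longer incubation. Check that your risk assessment covers it, especially for opening the skull.

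On Friday, have a clean tray, labelled pots and someone to take notes, and work in this order:

- Start with the flippers. Clean the skin, wipe it with 70% ethanol and let it dry, have it reflected away from the rake marks, sear the surface beneath and aspirate. If the right shoulder looks normal, do it first as a control, since thawed carcasses can yield bacteria from healthy joints too. Then aspirate the swelling, open it with a fresh blade and take some wall or joint capsule.
- Take lung and liver before the gut is opened. Sear with the heated spatula, then cut a 2 to 3 cm block with fresh instruments, including the edge of any lesion. Add spleen to help identify septicaemia.
- Sample brain as soon as the skull is open, away from the saw cut. Try for cerebrospinal fluid before the head comes off.

Heat the spatula well away from ethanol and blubber, and let tox take their samples clear of your disinfectant. Tissue and fluid beat swabs, so keep those for small lesions and one rake mark for comparison. If a site gets contaminated, send a fist-sized piece for the lab to sear.

Send everything at 4°C the same day, confirming that someone can plate it before the weekend, and freeze duplicates for PCR, ideally at −80°C. Mention the freezing on the form, because it makes negative cultures less conclusive.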